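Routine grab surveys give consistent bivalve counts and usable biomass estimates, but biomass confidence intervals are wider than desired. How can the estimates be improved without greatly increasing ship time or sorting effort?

Your best gain is probably to sample more area for large bivalves only. When counts are consistent but biomass is noisy, a few heavy individuals usually account for most of the variance. Check by splitting existing biomass data into size classes.

If that holds, add two or three grabs per station, wash them over a 5 to 10 mm screen, and pick the animals on deck. Estimate biomass above a fixed size that the screen reliably retains using all grabs, estimate the remainder from the standard grabs, and add the two per square metre. Shell lengths and a seasonally appropriate length to weight regression save laboratory time.

If most variance lies between stations, take fewer replicates at more stations instead. Stratify by depth or sediment, and put more effort into the larger, more variable strata. For detecting trends, revisit fixed stations in the same season.

With no extra ship time, try a gamma model, or Tweedie if there are zeros, using depth and sediment as covariates. Keep the big individuals in, since they are real biomass.

Resample your existing data to compare designs first. Halving an interval by replication alone takes roughly four times as many samples.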